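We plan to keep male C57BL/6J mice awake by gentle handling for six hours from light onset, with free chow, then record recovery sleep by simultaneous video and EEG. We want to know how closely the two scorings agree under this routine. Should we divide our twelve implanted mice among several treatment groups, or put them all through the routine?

Your treatment can change more than its name suggests, which matters whenever an outcome is credited to just one of those changes. Mice handled this way can lose about 5% of their weight despite free chow, or eat over twice as much, so metabolic effects can pass for sleep effects. Results vary between laboratories, and for a causal claim you would check intake and time-matched weight first, adding fasted sleepers if weight fell and matching food if intake rose.

You, however, are asking whether two instruments agree about the same minutes. Hunger may alter those minutes, but it would be part of the routine that the video has to cope with. Put all twelve through it with chow as usual, and compare the scores epoch by epoch.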